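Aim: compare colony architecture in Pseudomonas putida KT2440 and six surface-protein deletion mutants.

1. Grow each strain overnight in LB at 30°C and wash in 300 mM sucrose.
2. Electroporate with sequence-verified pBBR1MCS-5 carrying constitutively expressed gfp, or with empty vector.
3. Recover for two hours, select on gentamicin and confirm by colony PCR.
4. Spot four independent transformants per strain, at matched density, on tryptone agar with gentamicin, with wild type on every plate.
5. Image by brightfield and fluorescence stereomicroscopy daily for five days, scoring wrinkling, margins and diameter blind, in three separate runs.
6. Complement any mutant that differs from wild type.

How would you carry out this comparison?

Five days of colony growth could test the stability of a plasmid label. A spot growing from roughly a million cells to a few billion passes through about twelve generations, with more at the advancing edge. The pBBR1 replicon is maintained in multiple copies in P. putida, so extensive loss over that span is unlikely under selection. A plate holds roughly 25 milliliters of agar against microliters of cells, and gentamicin is stable at 30°C and diffuses several millimeters or more per day. Local inactivation may occur, but the growing margin should remain selected.

Gentamicin and GFP expression could themselves alter growth or matrix production. However, all strains carry the same resistance gene, wild type shares every plate, and the empty vector reveals effects of GFP. The comparison therefore holds for these growth conditions, and complementation tests whether a difference follows the deletion.

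Oxygen may run short within roughly the top tenth of a millimeter of a dense colony, limiting GFP maturation, while pyoverdine can add background fluorescence. Both would matter if brightness were used to measure biomass. Here the outcomes are wrinkling, margins and diameter, all visible in brightfield, and the empty-vector colonies show the background.

Nutrients will also decline, and neighboring colonies may begin to compete as diffusion distances reach a centimeter or two over five days. Nutrient limitation is part of normal colony development, though, and daily imaging captures the earlier stages as well. Finally, a spontaneous variant picked during transformation could mimic a phenotype, but it is unlikely to recur in four independent transformants.

None of these risks seems likely to distort the comparison, and there is good reason to be confident in the design. Carry out the six steps as planned.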